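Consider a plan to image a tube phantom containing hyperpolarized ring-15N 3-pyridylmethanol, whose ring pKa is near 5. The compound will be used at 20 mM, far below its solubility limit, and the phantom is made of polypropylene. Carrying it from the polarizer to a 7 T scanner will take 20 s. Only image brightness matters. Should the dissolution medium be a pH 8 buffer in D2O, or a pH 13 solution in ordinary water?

Precipitation on cooling is the familiar hazard, but this concentration rules it out.

More important is the interval that an accessible ring nitrogen spends between magnets. At weak fields, relaxation of such a site can remain sensitive to pH even when only a minute fraction is protonated. Brief visits by solvent protons probably contribute, though this has not been established. A margin of several units above the pKa is therefore no assurance of a long lifetime.

The first medium offers three such units, and deuteration makes it look safer still. It could nevertheless yield a dim image, which would be put down to the coil or to poor polarization.

The precedent is ring-15N nicotinamide, which survives transfer in ordinary water at pH 12–13 without any protective additive or transfer magnet. Despite a pKa of 3.35, it lives appreciably longer at pH 13 than at pH 8–9. D2O does not restore its signal at neutral pH, and can diminish both T1 and polarization in base. The evidence is thin and other laboratories' results are mixed, so for a different ring this gives only a starting choice.

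Begin with the second medium, made from 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Confirm pH 12–13 after dissolution and image without neutralizing. Then repeat in ordinary water at pH 11 and 8, with identical timing, and keep the pH that gives the brightest image.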